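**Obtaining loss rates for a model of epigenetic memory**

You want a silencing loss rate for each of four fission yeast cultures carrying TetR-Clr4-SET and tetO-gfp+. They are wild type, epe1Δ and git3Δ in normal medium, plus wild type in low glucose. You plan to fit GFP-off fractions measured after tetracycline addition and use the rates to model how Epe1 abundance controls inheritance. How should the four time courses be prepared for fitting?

Most people first divide each curve by its off fraction at time zero and fit a decay. This yields four rates, but it does not give the cultures equivalent starting chromatin. Both git3Δ and low glucose weaken silencing of this reporter before release, although they lower Epe1 and increase silencing beyond the mating-type boundary. Their fitted rates therefore cannot be read simply as inheritance parameters.

**Check.** Before adding tetracycline, measure every culture next to wild type in normal glucose. Hold the cytometer settings and size gate constant, and compare whole GFP distributions in repeated cultures. A reproducible displacement toward higher GFP means that the starting states differ.

**Watch for an apparently good result.** Low glucose gives slower decay, as your model might predict. The cells also appear to grow more slowly, however, and fewer rounds of replication can mimic stronger memory.

**Action.** List the shifted cultures as having an initial silencing defect, with inheritance undetermined by this assay. Fit the model's memory parameters using wild type and epe1Δ in normal medium.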